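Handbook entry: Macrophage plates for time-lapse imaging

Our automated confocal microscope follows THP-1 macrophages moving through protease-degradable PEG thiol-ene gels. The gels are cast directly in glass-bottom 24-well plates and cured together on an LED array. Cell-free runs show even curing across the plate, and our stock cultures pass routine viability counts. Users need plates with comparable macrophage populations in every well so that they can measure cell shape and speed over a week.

Most people would first make one flask of macrophages, detach them, and share them among the gels. However, differentiated THP-1 cells can survive poorly through a cure that monocytes tolerate. Radicals are the suspected cause, and an LED array generates them just as a lamp does. **Cast monocytes, then differentiate them in the wells.**

1. Prepare precursor in PBS with 7 mM norbornene groups on eight-arm PEG, 5 mM degradable crosslinker thiols, 2 mM laminin-derived adhesion peptide, and 2 mM LAP. The peptides allow attachment and remodeling.
2. Add untreated suspension monocytes at 5 million cells/mL. This choice matters most, because tolerance of encapsulation depends on cell state.
3. Cast 20–40 µL per well, keeping gels thin for nutrient exchange. Cure for two minutes at 365 nm and 10 mW/cm².
4. Add 500 µL of RPMI containing 10% serum and 200 nM PMA for 72 hours, so that differentiation follows curing. Omit PMA from monocyte control wells.
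5. Wash at least twice and replace with PMA-free medium to limit carryover. If unstimulated cytokine release is high, try longer washes or a rest.
6. Count live and dead cells in confocal stacks on days 1, 3, and 7, since tracking software can score dead cells as stationary ones.
7. Recover cells for flow cytometry by pooling about four gels in 1 mL of 300 U/mL collagenase. Digest at 37°C for up to 30 minutes, pipetting every ten, then spin at 150 × g for five minutes.
8. Stain surface CD11b, fix, permeabilize, and stain CD68. Profiles resembling macrophages made on plastic, rather than the untreated gel controls, support successful differentiation.

Experience varies between laboratories, and this order rests on THP-1 cells in one gel near 2.6 kPa. Run steps 6–8 on your first plate and whenever the formulation changes.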